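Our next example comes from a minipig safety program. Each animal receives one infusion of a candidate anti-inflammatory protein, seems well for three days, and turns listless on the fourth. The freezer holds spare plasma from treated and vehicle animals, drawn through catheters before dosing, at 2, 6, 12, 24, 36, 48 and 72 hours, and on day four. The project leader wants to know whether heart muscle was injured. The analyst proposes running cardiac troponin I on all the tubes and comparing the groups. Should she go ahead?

She should. Recall when this kind of measurement goes wrong. An investigator facing delayed illness takes one sample just after dosing and another when the animals sicken. The first precedes the damage, and the second may follow the end of marker release, so an injured heart produces two normal readings. The remedy is to sample at about 24 and 48 hours, and ideally at 6–8 hours too.

Now look at what is in this freezer. Those times are already there, along with samples on either side. There is no gap of several days in which a sustained rise could hide, so she needs no new animals and no new schedule.

She proceeds in the ordinary way. She confirms that the assay works for pig troponin and that the plasma was stored within its stability limits. She distributes treated and control samples across the same runs, with calibrators and quality controls. She plots each animal against time, beginning with its baseline, and compares the groups at matching hours, allowing for repeated measurements on the same animals. If she also measures myoglobin or heart-type fatty acid binding protein, she looks for agreement but favors troponin, since skeletal muscle releases the others.

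Then she reads the curves at face value. A clear rise over controls indicates heart muscle injury, and unremarkable routine histology would not reverse that finding. Flat curves mean that no troponin rise was detected at any sampled time from two hours to day four. She can report exactly that, and the team can reasonably turn to other explanations for the listlessness.

You should know that laboratories disagree about how long troponin stays elevated, so timing always needs checking in the model at hand. Her plots will provide that check. Tell her to thaw the tubes.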